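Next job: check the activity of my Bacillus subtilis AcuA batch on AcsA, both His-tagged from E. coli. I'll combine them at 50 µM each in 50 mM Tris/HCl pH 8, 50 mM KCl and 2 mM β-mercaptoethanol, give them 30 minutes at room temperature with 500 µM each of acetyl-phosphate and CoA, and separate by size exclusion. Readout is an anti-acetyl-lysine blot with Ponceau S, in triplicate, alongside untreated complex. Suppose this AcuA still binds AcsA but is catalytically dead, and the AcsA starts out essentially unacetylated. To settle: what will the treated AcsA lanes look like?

Active AcuA would acetylate Lys549 of AcsA using acetyl-CoA formed in the mixture, and the complex would come apart. Dead AcuA removes that route, but acetyl-phosphate and acetyl-CoA can both acetylate lysines chemically. Could that give a band that passes for activity?

The exposure is too mild. Substantial chemical acetylation generally takes millimolar donor and hours, often at 37 °C. I have at most 0.5 mM donor in total, since making acetyl-CoA only moves the same acetyl group, and just 30 minutes at room temperature. At pH 8, most lysines are protonated and unreactive. Taking a generous rough rate constant of 0.001 per molar per second, about 0.1% of a given lysine would react. Even summed over a few dozen lysines, with most reacting more slowly, that is far below the near-complete modification of Lys549 expected from equimolar active enzyme. Size exclusion then removes the donors. At most, I might see a trace on a long exposure.

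Since this AcuA still binds and AcsA stays essentially unmodified, the two should still elute together. Ponceau S should show AcsA at roughly 65 kDa and AcuA at roughly 25 kDa in the same fractions, with similar loading in treated and untreated samples.

In all three replicates, the treated AcsA lanes should look like the untreated ones: a clear Ponceau band, with an acetyl-lysine signal that is absent or close to background.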